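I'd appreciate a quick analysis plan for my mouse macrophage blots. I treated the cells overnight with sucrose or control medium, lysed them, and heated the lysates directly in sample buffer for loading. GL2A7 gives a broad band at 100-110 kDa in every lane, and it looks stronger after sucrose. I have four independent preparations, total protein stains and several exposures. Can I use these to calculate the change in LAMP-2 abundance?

Rejecting these blots because of the clone would waste usable data. GL2A7 can go blank on mouse LAMP-2 after PNGase F digestion, although results are mixed and you should check against a mock if you ever try that. Your lysates went straight into sample buffer with their glycans attached, so quantify as usual.

Choose an exposure within the linear range, integrate each entire broad band, subtract local background, and divide by that lane's total protein. Calculate the sucrose-to-control ratio for each preparation, then report the four ratios and their spread.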